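If you bred crops, you would naturally think that one severity rating captures how sick a plant is. However, an introduced resistance gene may relieve viral yellowing and leave leaf curling untouched. The curling dominates the rating, and real protection looks slight. Any composite can conceal what is happening to its ingredients.

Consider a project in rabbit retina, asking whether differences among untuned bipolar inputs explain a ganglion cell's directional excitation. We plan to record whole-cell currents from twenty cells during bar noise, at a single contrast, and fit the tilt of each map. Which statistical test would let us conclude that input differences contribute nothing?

Before choosing a test, see that this current is a composite, so variation among its sources may never reach the analysis. Tilt stands in for the severity rating, registering timing while missing the inputs' separate shapes. Even a tight confidence interval around zero could lead us to reject a working mechanism.

Simulations show that size, orientation or surround differences can generate nearly as much selectivity among kinetically identical inputs, leaving no distinctive summed map. In rabbit, that is a possibility to check. Make the primary data individual input maps, obtained by imaging glutamate in small regions with narrow bars at several angles. Regress each spatial and temporal property on position along the preferred axis, grouping by cell and animal. Then equalise each property in the fitted inputs and report how much predicted selectivity is lost.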